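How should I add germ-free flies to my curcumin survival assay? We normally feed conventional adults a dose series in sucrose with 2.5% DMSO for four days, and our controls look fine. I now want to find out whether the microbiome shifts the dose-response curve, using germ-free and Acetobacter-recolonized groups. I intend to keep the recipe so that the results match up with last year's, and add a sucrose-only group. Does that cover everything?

Cut the DMSO to about 0.25% before you start. At 2.5%, it alone can kill germ-free adults, however healthy your conventional controls look. Your sucrose-only group would merely tell you afterward that the curve was unusable.

Make 400× stocks, lowering the top dose if it won't dissolve, and get your comparability by rerunning conventional flies at the new level. Pilot vehicle against plain sucrose in all three groups, because adding Acetobacter doesn't guarantee tolerance. Support for 0.25% is limited, so go lower if it costs survival. Finally, judge curcumin against each group's own vehicle control.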